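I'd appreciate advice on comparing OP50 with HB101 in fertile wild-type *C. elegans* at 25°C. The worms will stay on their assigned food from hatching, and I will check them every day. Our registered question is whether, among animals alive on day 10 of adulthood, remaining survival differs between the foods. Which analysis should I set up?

Logrank is reasonable here. Across the whole lifespan, it can miss HB101's roughly 15% gain, which comes mostly from fewer deaths before day 10. For that question you would prespecify the generalized Wilcoxon test. Your registered question starts at day 10, so those deaths fall outside it.

Start enough worms to leave adequate numbers of survivors. Include only those alive and under observation on day 10, and restart the clock there. Report the difference in mean remaining life for these survivors with a confidence interval, and compare their Kaplan-Meier curves by logrank.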